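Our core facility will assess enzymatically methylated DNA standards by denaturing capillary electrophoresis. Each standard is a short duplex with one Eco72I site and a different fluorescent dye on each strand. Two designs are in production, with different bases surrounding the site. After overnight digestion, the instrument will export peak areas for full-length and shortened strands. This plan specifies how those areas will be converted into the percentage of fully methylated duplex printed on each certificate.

Certify a range for each lot, based on how much hemimethylated DNA the same digest cuts. The full-length peak alone can overstate purity, however precisely it is integrated. Expect Eco72I at 1.8 units per pmol, over 16 hours at 37 °C, to remove all unmethylated duplex, almost no fully methylated duplex, and around half of the duplex methylated on either single strand. A lone methyl group next to the scissile bond does not ensure protection, and catalog labels and unit calculations cannot predict its effect.

1. Build four dye-labeled synthetic calibrators for each design, with methylation on no strand, the upper strand, the lower strand and both strands.
2. Begin with the digest described above. Adjust it until the unmethylated calibrator is completely cleaved while the doubly methylated one remains essentially whole.
3. For each dye, divide the shortened peak area by the sum of the shortened and full-length areas. Record this fraction for both hemimethylated calibrators, and call the smaller value h. Always use this measured value, because one half is only a coarse gel estimate from little material.
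4. Keep the two dye channels separate. Denaturing separation registers a nicked strand as cleaved, so add a native gel if double-strand breaks need to be established.
5. Process each lot with its own design's calibrators and obtain its cleaved fraction, C, in the same channel. Unmethylated molecules contribute fully and hemimethylated molecules partly, giving approximately C = N + hH, where N and H are their respective shares.
6. Print the fully methylated fraction as lying between 1 − C/h and 1 − C, with a floor of zero. For illustration, C = 0.04 and h = 0.5 would give 92% to 96%.
7. Verify that MspJI cleaves the lot but leaves the unmethylated calibrator intact. Record this only as evidence that methylation is present, since it cannot certify both strands.

Repeat the calibration whenever the design, digest conditions or enzyme changes, even if the replacement enzyme recognizes the same site.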